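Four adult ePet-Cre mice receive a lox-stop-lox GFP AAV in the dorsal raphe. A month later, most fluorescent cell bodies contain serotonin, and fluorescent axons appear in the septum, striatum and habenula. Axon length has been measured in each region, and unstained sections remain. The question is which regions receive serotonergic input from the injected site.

Most people would first equate GFP length with serotonergic length. But the vector can express without Cre, so regional length is G = S + N, where S is serotonergic and N is not. Cell body counts cannot determine N, which depends on where stray neurons project. A few percent overall could dominate one field.

S therefore needs measuring locally. Co-stain each field for GFP, serotonin transporter and serotonin. Measure C, the GFP length that either marker follows across consecutive confocal planes. Report C/G per region and mouse, mapping only confirmed fields. Weak staining can make C underestimate S, so call G − C unconfirmed.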